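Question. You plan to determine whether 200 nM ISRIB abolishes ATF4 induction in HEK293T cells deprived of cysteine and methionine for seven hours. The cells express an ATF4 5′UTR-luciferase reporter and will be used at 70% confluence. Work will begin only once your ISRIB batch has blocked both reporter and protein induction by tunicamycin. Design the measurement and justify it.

Model answer. An inactive batch is not a concern, since passing the tunicamycin test is a precondition.

That test does, however, invite extrapolation from one stress to another. Agreement between a marker and its target holds for the circumstances tested, and elsewhere the marker may lose sensitivity or miss other influences on the target. Here the marker, luciferase, responds weakly to starvation and omits ATF4 transcription and turnover. Which of these matters is unknown, but the direction of the error is known: ISRIB can fully suppress the starved cells' reporter while only partly suppressing their ATF4. Luminescence alone would wrongly answer "abolished".

I would therefore measure both luciferase and immunoblotted ATF4 at seven hours, in fed and starved cells with and without ISRIB, alongside a tunicamycin pair. For each readout, I would confirm that induction clearly exceeds noise, then divide the drop caused by ISRIB by the rise caused by stress. I would report both fractions and answer from the blot, expecting an intermediate band.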